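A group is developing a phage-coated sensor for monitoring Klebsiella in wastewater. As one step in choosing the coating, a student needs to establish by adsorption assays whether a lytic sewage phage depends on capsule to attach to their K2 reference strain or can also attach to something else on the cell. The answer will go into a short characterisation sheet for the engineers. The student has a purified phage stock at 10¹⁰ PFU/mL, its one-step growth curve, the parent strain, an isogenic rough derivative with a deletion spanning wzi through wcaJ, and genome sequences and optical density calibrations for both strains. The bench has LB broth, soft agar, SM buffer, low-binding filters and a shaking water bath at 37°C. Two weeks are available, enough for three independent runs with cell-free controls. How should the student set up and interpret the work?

Loss of free phage can reflect attachment, inactivation or retention on a filter, and cell-free controls handled identically cover most of the latter two. Progeny release could hide attachment, but the growth curve allows sampling to end within the latent period. Capsule changes turbidity per cell, but the separate calibrations allow cell numbers to be matched.

The harder ambiguity lies in the mutant. Deleting wzi through wcaJ should abolish capsule, yet “rough” may mean either non-mucoid colonies or lipopolysaccharide lacking O antigen. If O antigen is also missing, a phage that uses it would bind the parent and ignore the mutant, exactly as a capsule-dependent phage would. The stated deletion should not itself remove O antigen, so the word probably describes the colonies, but the O-antigen cluster lies nearby and secondary mutations are possible. Replication cannot resolve this, whereas the existing genomes largely can.

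The student should therefore first compare the genomes at the deletion boundaries and the O-antigen, core and outer membrane protein genes. Each of three independent runs should then expose both strains, in exponential phase at about 10⁸ cells/mL in LB at 37°C, to about 10⁵ PFU/mL alongside the cell-free control. Samples taken at several times within the latent period should be filtered immediately, diluted in SM and all titred on the parent, with adsorption constants calculated from the logarithmic decline. Reproducible depletion by the mutant means that the phage can attach to something besides capsule. Depletion by the parent alone, with the other surface genes intact, supports reporting capsule-dependent attachment under these conditions, with the detection limit stated. If those genes differ, the sheet should say that capsule dependence could not be separated from the other surface defect.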